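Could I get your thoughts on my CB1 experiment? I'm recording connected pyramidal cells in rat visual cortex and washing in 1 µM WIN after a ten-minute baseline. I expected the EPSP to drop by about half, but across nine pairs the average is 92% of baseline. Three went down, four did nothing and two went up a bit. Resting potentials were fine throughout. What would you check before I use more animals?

I'd first check that enough WIN is reaching the synapses. It sticks to tubing and enters slices slowly, so a ten-minute application can show very little. Confirm that you have WIN 55,212-2, since the -3 isomer is inactive, and make a fresh 10 mM stock in DMSO. Dilute it in glass just before use, run it through short PTFE lines and measure after 20 to 30 minutes, with matching DMSO in the baseline.

The quickest test needs no extra animal. Take a hippocampal slice from your next preparation and record evoked IPSCs in CA1, with glutamate receptors blocked. If 1 µM doesn't clearly depress them, try 5 µM, then a new batch. If it does, your delivery works.

The next possibility is that your connections are only weakly sensitive. CB1 effects in visual cortex vary with layer and age, so check that your expected 50% comes from a comparable preparation. Activity matters too: in young layer 5 pairs, cannabinoid depression depends on presynaptic firing. If you're giving single spikes, try five at 30 Hz every 15 to 20 seconds throughout.

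Drift could also be hiding a modest effect, and resting potential won't reveal that. Plot each pair's amplitude, access and input resistance against time, looking especially for rising baselines in the two that went up. Dialysing the presynaptic cell can raise release at some cortical connections, though it may not at yours, so if baselines climb, let them level off before adding WIN. In the three that fell, a higher paired-pulse ratio or coefficient of variation would support reduced release. I wouldn't call them responders yet, as unitary EPSPs can wander without any drug.

Once the positive control works, interleave WIN and time-matched vehicle recordings, then confirm any depression by pretreating with 1 to 2 µM AM251, since WIN washes out poorly. If pairs still sit near 90% and vehicle recordings stay flat, I'd accept that the effect is small at this connection. Use a fresh slice each time and clean the lines with ethanol followed by plenty of water, because carryover can depress your next baseline.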